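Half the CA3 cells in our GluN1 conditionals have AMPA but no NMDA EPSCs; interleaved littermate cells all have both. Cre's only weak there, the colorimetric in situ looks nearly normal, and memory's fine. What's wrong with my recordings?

Probably nothing. This looks like mosaic deletion: weak Cre removes GluN1 from some CA3 cells, which lose their NMDA currents, and spares the rest. AMPA responses show that the synapses work, and your interleaved controls argue strongly against a problem with solutions or technique.

The other results fit. Colorimetric in situs saturate, so positive cells in a packed layer probably mask negative neighbors, and a probe outside the floxed region may still detect transcript. Memory can be normal with half the cells spared, and even extensive CA3 deletion leaves standard spatial learning largely intact.

To confirm it, I'd do the following:

- Record at +40 mV with inhibition blocked, measure about 50 ms after the stimulus, and check positive cells with 50 µM D-AP5. Stimulate associational fibers, since mossy fiber NMDA components are smaller.
- Puff NMDA onto a few negative cells, with glycine present. No response shows that the loss extends beyond the stimulated synapses.
- Fill cells with biocytin and compare with Cre staining or a reporter, expecting an imperfect match because a reporter needs one recombination event and the knockout needs two.
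- Count negative cells by fluorescent in situ with a probe inside the deletion.

Keep recording at the age of behavioral testing, and report the fraction of cells lacking NMDA currents per mouse, since a pooled ratio can't distinguish mosaic loss from uniform reduction. Give an overall confidence interval that allows for clustering within mice. The spared neighbors make excellent internal controls. If you need fuller deletion for behavior, try older animals or inject AAV-Cre into CA3.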